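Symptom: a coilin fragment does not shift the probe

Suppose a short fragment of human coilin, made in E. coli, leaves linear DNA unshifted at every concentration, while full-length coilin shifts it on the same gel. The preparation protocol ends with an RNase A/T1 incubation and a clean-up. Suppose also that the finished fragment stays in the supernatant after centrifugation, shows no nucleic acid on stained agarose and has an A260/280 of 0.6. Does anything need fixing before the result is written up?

Look first at the quality checks on the sample that actually went into the binding reaction. They determine whether an empty lane can be believed, and here they are all satisfactory.

A missing shift is suspect when bacterially expressed coilin still carries host RNA. That RNA can last through boiling in SDS, electrophoresis and electro-elution, and it reduces or conceals DNA binding. Merely adding RNase does not settle the matter, because some proteins retain RNA afterwards and others drop out of solution.

Neither explanation fits this fragment. It has been digested, the agarose gel shows no RNA, and its absorbance ratio after clean-up falls within the rough guide of 0.5–0.7. Its presence in the supernatant excludes precipitation. The shift with full-length coilin also shows that the probe and gel can reveal binding.

There is no reason to digest again, add an anion-exchange step or wash with urea. State the probe, buffer and concentration range, and report that the fragment has no detectable DNA binding under these conditions.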